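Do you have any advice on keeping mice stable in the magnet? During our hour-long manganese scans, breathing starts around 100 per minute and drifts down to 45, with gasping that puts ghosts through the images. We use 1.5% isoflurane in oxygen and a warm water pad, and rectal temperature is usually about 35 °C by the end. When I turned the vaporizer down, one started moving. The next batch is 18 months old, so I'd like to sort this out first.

Your mice are probably getting too deep because they're getting cold. Hypothermia lowers the isoflurane requirement, so a steady 1.5% becomes too much. Fix the warmth first, then the dose.

- Hold rectal temperature at 36.5 to 37.5 °C, ideally with feedback-controlled warm air. Prewarm the cradle, keep the mouse warm during setup, and insulate the water lines.
- Once it is warm, reduce isoflurane by 0.1 to 0.2% every few minutes toward 1.0 to 1.3%, aiming for 80 to 120 breaths per minute. A large or late cut may explain the mouse that moved.
- Try about 30% oxygen in air to limit lung collapse, watching saturation if you can.
- If a warm mouse still gasps, check for a flexed neck, tight chest tape or a blocked exhaust.

Adjust as soon as breathing trends below 70. If gasping persists or the rate stays under 50, stop and recover the animal. Respiratory gating can remove residual ghosts, but keep TR constant to preserve T1 weighting.

Mice at 18 months usually need less anesthetic and recover more slowly, so rehearse the full hour on the bench with one. Give eye ointment, about 0.3 to 0.5 mL of warm subcutaneous saline, and a heated recovery cage. If you give manganese systemically, avoid dosing just before anesthesia, since it can depress the heart.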